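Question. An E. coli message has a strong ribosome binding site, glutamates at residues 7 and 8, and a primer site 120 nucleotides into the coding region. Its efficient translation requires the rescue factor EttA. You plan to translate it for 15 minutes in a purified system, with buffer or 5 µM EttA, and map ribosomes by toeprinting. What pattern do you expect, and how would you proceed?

Model answer. The signal needs a further step beyond the event being studied. Whenever that is so, real events that skip the step look like nothing. In the late chick tailbud, for instance, retinoic acid signalling is active but its standard target gene barely stains, possibly because that gene needs a different receptor combination.

A toeprint needs the ribosome both to meet an obstacle and to remain bound. Early acidic residues probably make ribosomes fall off, so although a stall cleared by EttA is possible, the buffer lane may well have no motif band. A real site could then be dismissed.

I would add ATPase-deficient EttA-EQ2, which locks onto ribosomes and can capture them at such sites. I would run buffer, active EttA and the mutant, starting at 5 µM protein, on both the native message and one with the two glutamates changed to glutamine. The mutant should give a start-codon band, but enough ribosomes can elongate to be caught further on. I would call an internal band motif-specific only if it vanished from the corresponding glutamine lane.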